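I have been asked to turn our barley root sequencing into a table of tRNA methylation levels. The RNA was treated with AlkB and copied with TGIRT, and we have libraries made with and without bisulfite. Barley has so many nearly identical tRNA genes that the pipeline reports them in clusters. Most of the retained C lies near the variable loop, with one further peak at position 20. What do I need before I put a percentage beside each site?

I need the base each expressed member encodes there. If some encode U20, they may be creating that peak. A modified uridine, probably acp3U, survives AlkB and often reads as C after TGIRT, so scaling up for dilution would inflate an error. I will sort reads by differences outside position 20 and measure how often U members read as C without bisulfite. The site enters my table only if retention persists in the C members' own reads or clearly exceeds the uridine contribution. Until then, I won't even label it a modified cytosine.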